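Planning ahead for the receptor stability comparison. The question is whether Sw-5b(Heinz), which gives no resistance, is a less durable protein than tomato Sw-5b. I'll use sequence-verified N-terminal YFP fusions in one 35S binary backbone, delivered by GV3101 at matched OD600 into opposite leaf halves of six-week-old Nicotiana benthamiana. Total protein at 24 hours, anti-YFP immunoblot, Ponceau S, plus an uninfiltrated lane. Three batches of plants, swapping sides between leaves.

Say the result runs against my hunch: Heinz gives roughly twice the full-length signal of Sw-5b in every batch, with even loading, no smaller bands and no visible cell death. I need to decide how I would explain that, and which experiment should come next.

A band at 24 hours reflects both synthesis and loss, so I would first ask whether the constructs make equal amounts of mRNA. They share a promoter, untranslated regions and the YFP translation start, and encode closely related alleles. A sequence change could affect splicing or transcript decay, but it would need to double output, which is not my first expectation here.

Delivery cancels less securely. Swapping leaf halves handles plant and position effects, but matched OD600 does not guarantee equal T-DNA transfer, and a sluggish Agrobacterium clone would follow its construct through every batch. Expression is still climbing at 24 hours, so a lag of several hours could matter. With fresh cultures from independent transformants, a consistent twofold bias becomes unlikely.

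Functional Sw-5b could also depress its own production through early defence signalling, before any visible death. Without NSm, however, the full-length receptor should be largely autoinhibited, so I would give that little weight.

I would report that Heinz accumulates to about twice the level, so a shortage of protein is unlikely to explain its lack of resistance, at least as judged in this system. Slower turnover is a reasonable working explanation, with the defect lying in recognition or activation, but the blot does not measure lifetime. Next, run a cycloheximide chase from 24 hours, sampling at roughly 0, 2, 4 and 8 hours and normalising each protein to its own starting signal. Include an MG132 arm, and run YFP RT-qPCR on DNase-treated RNA from the starting tissue. Equal mRNA with slower Heinz decay would establish greater stability, whereas matching decay would point to delivery or synthesis.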